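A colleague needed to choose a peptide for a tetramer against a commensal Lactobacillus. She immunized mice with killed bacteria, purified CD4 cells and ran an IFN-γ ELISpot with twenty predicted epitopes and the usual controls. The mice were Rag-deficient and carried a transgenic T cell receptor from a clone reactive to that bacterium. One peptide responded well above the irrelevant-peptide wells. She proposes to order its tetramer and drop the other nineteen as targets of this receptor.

These mice carry a single T cell specificity. Bacterial priming risks false negatives in ordinary mice, where the response probably divides among many epitopes and leaves few cells for each. There, one would prime with peptides and recall with killed bacteria. Here, essentially every CD4 cell has the same receptor, already known to recognize the bacterium, so scarcity cannot explain the negative wells. Her reading is sound. She should order the tetramer and validate it as usual, comparing CD44-high CD4 binders in colonized and sham-treated wild-type mice.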